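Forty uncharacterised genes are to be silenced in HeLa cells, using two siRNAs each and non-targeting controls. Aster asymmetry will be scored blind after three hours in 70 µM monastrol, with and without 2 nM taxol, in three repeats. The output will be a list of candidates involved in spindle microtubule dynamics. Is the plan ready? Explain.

Model answer. The screen uses one visible defect to detect many possible faults. A readout like this may merge opposite faults, which matters whenever the conclusion requires telling them apart. Rescued asymmetry can follow depletion of an assembly promoter, by an unknown route, so calling every hit a growth inhibitor would be unsafe.

This list, however, claims only involvement. Promoters and inhibitors may both turn up, and both belong on it, so the ambiguity cannot make an entry wrong.

The plan is ready. Because experience with the assay is mixed between laboratories, the planned repeats should be checked for a consistent response. List genes for which both siRNAs raise asymmetry and taxol reverses the rise, and describe them as implicated in spindle microtubule dynamics, with direction undetermined.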